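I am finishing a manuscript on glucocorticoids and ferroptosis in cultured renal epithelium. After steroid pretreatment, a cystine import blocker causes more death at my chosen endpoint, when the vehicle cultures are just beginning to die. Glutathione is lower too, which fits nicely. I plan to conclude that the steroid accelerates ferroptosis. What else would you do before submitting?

Your controls have barely begun to die, so you have seen only the opening phase. They may go on to overtake the treated cultures. Besides lowering glutathione, dexamethasone can raise ferritin through its receptor and reduce available iron, apparently turning early vulnerability into later protection.

My priority would be to repeat the experiment with identical pretreatment and several harvests, continuing until control death is extensive. For each replicate at each harvest, compute the viable fraction with steroid and blocker over that with vehicle and blocker. If this ratio stays under 1 or merely approaches it, your conclusion holds. If it moves from clearly under to clearly over 1, with a treatment-by-time interaction, describe both phases and estimate when they switch.

Add labile iron and ferritin heavy chain to your glutathione assays at both stages, with steroid-only controls. Back up any protection with LDH and lipid oxidation readings, and confirm that ferrostatin-1 and deferoxamine rescue the cells. Crossing is established in only one tubular line, and attributing it to iron would require ferritin knockdown or iron repletion.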